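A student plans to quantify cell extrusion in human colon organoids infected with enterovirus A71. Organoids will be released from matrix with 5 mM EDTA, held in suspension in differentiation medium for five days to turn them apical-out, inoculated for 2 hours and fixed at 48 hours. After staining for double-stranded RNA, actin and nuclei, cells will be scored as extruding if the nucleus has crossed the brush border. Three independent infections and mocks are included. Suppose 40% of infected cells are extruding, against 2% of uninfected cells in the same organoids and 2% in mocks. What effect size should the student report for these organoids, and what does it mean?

The student should report a 20-fold higher frequency of extrusion in infected cells (40% versus 2%), a difference of 38 percentage points, with uncertainty calculated across the three independent infections. At 48 hours, infected cells are therefore far more likely to be leaving the epithelium than their uninfected neighbours.

EDTA release and five days in suspension might cause some shedding, but all the cells share that history, and the mocks put the background at only 2%. Uninfected cells in infected organoids also sit at 2%, so there is no sign of general damage or a bystander response. The extra extrusion is specific to the infected cells.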